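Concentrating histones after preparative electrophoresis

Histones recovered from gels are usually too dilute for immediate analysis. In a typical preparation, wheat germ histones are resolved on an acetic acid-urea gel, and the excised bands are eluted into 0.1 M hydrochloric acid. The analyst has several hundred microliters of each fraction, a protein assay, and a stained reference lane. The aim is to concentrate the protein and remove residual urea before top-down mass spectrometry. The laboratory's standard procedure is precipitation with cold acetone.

The choice of precipitant depends on the liquid surrounding the protein. When histones are eluted into basic buffer containing SDS, acetone can leave H1 undetectable and generate peaks at +98 Da intervals. The probable source of those peaks is base-promoted condensation of acetone into protein-reactive products. Cooling and short incubations are unreliable safeguards, so such eluates are precipitated with about 25% trichloroacetic acid, with acetone reserved for washing.

The wheat germ fractions also come from a gel, but they are in hydrochloric acid and have never contained SDS. The conditions behind the problem are absent, and the standard procedure is appropriate.

Add about eight volumes of cold acetone and leave the mixture overnight at −20 °C. Collect the precipitate in a refrigerated centrifuge, rinse it with fresh acetone, and let the solvent evaporate fully. Dissolve the pellet in water and dilute it into the solvent required for analysis. As with any precipitation, run equivalent portions of the starting and recovered material on a gel to confirm the yield.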